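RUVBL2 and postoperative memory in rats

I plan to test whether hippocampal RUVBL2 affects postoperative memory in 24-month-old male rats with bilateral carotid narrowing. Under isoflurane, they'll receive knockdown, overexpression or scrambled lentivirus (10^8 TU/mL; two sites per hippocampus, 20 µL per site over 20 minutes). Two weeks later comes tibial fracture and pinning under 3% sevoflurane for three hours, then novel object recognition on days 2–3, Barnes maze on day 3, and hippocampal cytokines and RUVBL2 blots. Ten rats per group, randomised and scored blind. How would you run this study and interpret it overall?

Could the injections themselves impair memory? At this volume, they very probably would. Each hippocampus receives 40 µL, roughly comparable to its own volume, whereas usual injections are 1–2 µL per site. Expect pressure injury, inflammation and spread into the ventricles, especially in aged, hypoperfused brains. Scrambled controls share that damage, but memory could approach floor in every group, and any differences could reflect RUVBL2 altering recovery from the injection injury.

As written, the study cannot isolate postoperative memory effects. Concentrate the virus to about 10^9 TU/mL and inject 1–2 µL per site at roughly 0.2 µL/min. Pilot histology, expression and pre-fracture memory against uninjected rats, then run the study with no-fracture controls.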